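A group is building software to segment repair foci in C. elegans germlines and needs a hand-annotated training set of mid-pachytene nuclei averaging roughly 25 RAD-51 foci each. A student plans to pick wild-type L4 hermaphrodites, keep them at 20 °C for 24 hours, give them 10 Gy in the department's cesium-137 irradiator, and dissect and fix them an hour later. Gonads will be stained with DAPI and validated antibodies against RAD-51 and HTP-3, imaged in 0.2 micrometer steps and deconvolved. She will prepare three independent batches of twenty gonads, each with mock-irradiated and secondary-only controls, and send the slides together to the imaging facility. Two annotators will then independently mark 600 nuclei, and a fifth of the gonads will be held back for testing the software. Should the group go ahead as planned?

The main question is whether 10 Gy can supply about 25 foci in so small a genome. Gamma rays make roughly five or six double-strand breaks per gray per billion base pairs, and a pachytene nucleus holds four copies of a 100 megabase genome. That gives 20 to 25 breaks, on top of the handful of meiotic foci normally visible at this stage, so the dose is in the right range.

There is little margin, however, because reaching the target requires most breaks to appear as separate foci after one hour. Some will not yet have loaded RAD-51 and some will merge, although others may show their two ends separately. A mean near 25 is plausible, but so is one near 15. With all the slides going to the facility together, a shortfall would emerge only after all sixty gonads had been prepared.

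Crowding is less worrying. Twenty-five foci in a nucleus about four micrometers across would typically lie over half a micrometer from their nearest neighbors, so deconvolved stacks at 0.2 micrometer steps should separate most of them. Nuclei advance only about one row per hour, which leaves staging essentially unchanged between irradiation and fixation. Ten nuclei per gonad are easily found, and holding back whole gonads keeps neighboring nuclei from appearing in both training and test sets.

The group should go ahead, but image a few gonads from the first batch and count about thirty mid-pachytene nuclei before preparing the other two. If the mean is roughly 20 to 30, that batch stands and the work continues unchanged. Otherwise, the dose should be scaled according to the foci gained over the mock controls, and the first batch replaced.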